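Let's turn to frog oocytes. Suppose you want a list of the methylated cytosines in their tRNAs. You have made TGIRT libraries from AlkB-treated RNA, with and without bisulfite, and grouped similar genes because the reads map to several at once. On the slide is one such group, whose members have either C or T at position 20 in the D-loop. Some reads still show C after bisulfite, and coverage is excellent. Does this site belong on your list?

Those letters record what the enzyme made of each base. When TGIRT meets acp3U, which AlkB cannot remove, it often inserts G, and you read C. So your U-encoding members may be manufacturing the signal. If they make up half the pool and are misread half the time, you get 25% retention without any methylation. "Correct for dilution" and you claim 50%! Instead, identify members by other positions and measure that misreading without bisulfite. Unless retention clearly beats that background, or persists in the C-encoding members, leave the site off.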